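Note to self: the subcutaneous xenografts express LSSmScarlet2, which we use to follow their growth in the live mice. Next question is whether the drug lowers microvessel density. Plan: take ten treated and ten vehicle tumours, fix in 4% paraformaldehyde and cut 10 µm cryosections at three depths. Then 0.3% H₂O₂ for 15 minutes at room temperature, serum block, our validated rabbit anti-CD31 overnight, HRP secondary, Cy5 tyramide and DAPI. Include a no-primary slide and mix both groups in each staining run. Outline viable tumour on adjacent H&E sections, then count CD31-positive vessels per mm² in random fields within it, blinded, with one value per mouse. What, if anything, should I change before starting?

The tumours already contain a fluorescent protein, and it may well survive paraformaldehyde and cryosectioning, so I first want to know where its light goes. LSSmScarlet2 is excited by blue light and emits around 600 nm. That could be awkward with a green or orange label, depending on the filters. Cy5, however, is excited near 640 nm, where this protein should absorb almost nothing, so its red emission tail should not matter. Any leak into DAPI would not create vessels, and it is irrelevant whether peroxide dims the reporter, since H&E defines the tumour.

Next I wonder about the quench. Tumours can be bloody, and tyramide amplifies residual peroxidase activity from red cells and neutrophils. If the drug changed haemorrhage, that background could differ between groups. But 0.3% peroxide for 15 minutes is reasonable for thin fixed sections, and the no-primary slide would reveal a failure. Harsher treatment could damage the sections or epitope for no clear gain.

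The primary is rabbit and validated, so endogenous mouse immunoglobulin should not trouble the secondary. Amplification makes brightness a poor measure of antigen, but I am counting vessels, and mixing the groups in each run spreads any variation in sensitivity across both.

Sampling could mislead if treated tumours are more necrotic, yet counting only viable tissue deals with that. Three depths and blinded random fields limit selection bias, and one value per mouse gives the right sample size. Density will not tell me about perfusion or total vessel number, but neither is the question. Ten mice per group could miss a small effect, which the confidence interval will make apparent.

I would go ahead with the plan unchanged. In the first run, I would cut the planned no-primary slide from a visibly bloody tumour and image it at the real Cy5 settings, which tests residual peroxidase and reporter leakage together. I expect it to be essentially dark, and I am quite confident that this design will give a fair comparison of microvessel density.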